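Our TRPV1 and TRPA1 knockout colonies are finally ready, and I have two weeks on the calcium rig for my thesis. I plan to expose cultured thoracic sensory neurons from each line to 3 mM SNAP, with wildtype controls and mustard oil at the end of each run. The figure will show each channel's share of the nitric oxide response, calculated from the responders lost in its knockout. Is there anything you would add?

Responders disappear from a knockout when either the deleted channel or a dependent partner stops contributing. Removing TRPV1 can silence TRPA1's SNAP response despite working mustard oil, inflating TRPV1's apparent share. Support for this is limited and inconsistent across labs and agonists (many lidocaine responders remain), so first pilot all genotypes for amplitude and responder fraction. Add wildtype coverslips given 1 µM BCTC three minutes early. If blockade spares what deletion removes, suspect weakened TRPA1. Confirm with 100 µM AP-18, and attempt knockout rescue using 100 µM forskolin and 50 µM m-3M3FBS for ten minutes.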